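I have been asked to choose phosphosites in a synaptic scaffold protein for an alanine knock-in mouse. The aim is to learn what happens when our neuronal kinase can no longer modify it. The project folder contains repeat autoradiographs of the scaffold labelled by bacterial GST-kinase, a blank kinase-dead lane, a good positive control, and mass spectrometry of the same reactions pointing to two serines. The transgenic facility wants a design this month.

The mouse rests on the kinase itself modifying these serines, yet everything here, including the site mapping, came from the fusion. A GST preparation can label extra substrates while treating its established one normally. The positive control would still work, and the dead mutant would still be blank.

Before ordering anything, I will split a batch, cleave half, remove GST and protease, and mock-treat the rest. After checking both on a stained gel, I will assay them and a His-tagged version against the scaffold and the established substrate. Molarities, times and exposures must match, within the linear range. For each form, I will divide scaffold signal by established-substrate signal after subtracting background.

Similar ratios would support direct phosphorylation in vitro, though I would still want evidence from neurons. If cleavage removes only scaffold labelling, the activity depends on the tagged preparation and I will put the design on hold. If both signals vanish, I will suspect damaged enzyme and remake it. Evidence on how often tags mislead is thin, but checking costs far less than a mouse line.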